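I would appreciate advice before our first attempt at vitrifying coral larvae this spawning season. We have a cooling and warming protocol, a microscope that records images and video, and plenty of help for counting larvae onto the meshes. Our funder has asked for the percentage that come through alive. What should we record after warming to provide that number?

Record how big the swimmers are as well as how many there are. One vitrified larva can apparently become several small bodies that look healthy and swim properly, so even perfect counting may overstate survival.

Set aside two control groups of the same batch and age, one untreated and one given only cryoprotectant. A day after warming, count the bodies that have the usual shape and move steadily forward. Ciliary beating or turning on the spot is not enough.

Then take calibrated photographs of around 100 randomly picked swimmers from each group in shallow, flat drops. Convert each outline to a volume using (4/3)πb²c, where b is the longer radius and c the shorter.

Give your funder swimmers as a percentage of larvae loaded, plus the warmed median volume divided by the untreated median. If the distributions match, reading the percentage as survival is reasonable. If only the warmed group is much smaller, explain that whole-larva survival may be far lower. Few corals have been examined for this, which makes your own controls essential.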